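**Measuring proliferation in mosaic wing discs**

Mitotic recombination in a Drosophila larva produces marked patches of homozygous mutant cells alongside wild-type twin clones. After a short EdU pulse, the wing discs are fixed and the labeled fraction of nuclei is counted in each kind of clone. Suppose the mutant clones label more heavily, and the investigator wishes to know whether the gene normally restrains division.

Cells in one epithelium can compete, so the gap could arise because mutant cells slow their neighbors. Raise control mosaics in parallel, using a wild-type chromosome with identical markers and induction. Compare mutant clones with the corresponding control clones, and separately compare the wild-type twins between the two kinds of mosaic. Calculate confidence intervals with larvae as replicates. The first comparison measures the mutant's change under competition, and the second measures its neighbors' change. Merely subtracting the control gap leaves these combined. Whether neighbors shift must be measured for each gene.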